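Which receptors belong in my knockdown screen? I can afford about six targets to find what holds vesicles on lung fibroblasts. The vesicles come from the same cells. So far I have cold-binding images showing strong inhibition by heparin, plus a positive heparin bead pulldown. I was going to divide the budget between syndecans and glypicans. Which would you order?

Hold the order until you know whether their heparan sulfate chains help attachment. On fibroblasts they can get in its way, with binding roughly doubling once they are gone. Your results cannot exclude this, since heparin is a more sulfated, more promiscuous binder.

Incubate the cells for one hour at 37°C with heparinase I (1.2 milliunits/mL) and III (0.6 milliunits/mL), beside mock wells. Verify stripping with an antibody, then add vesicles for an hour at 4°C. Above all, choose exposure from a stripped pilot well and keep 0.1 to 5 times mock measurable. A clipped increase can pass for no effect. Summarize fluorescence per nucleus as exp(mean(ln(stripped/mock))) over independent runs.

If binding drops, your list is sensible. If it climbs, screen immobilized matrix proteins, starting with fibronectin and collagen I, and spend your knockdowns on the hits.

Support for the barrier is limited, and other labs get varying answers, which is why you should check your lung cells before buying anything.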